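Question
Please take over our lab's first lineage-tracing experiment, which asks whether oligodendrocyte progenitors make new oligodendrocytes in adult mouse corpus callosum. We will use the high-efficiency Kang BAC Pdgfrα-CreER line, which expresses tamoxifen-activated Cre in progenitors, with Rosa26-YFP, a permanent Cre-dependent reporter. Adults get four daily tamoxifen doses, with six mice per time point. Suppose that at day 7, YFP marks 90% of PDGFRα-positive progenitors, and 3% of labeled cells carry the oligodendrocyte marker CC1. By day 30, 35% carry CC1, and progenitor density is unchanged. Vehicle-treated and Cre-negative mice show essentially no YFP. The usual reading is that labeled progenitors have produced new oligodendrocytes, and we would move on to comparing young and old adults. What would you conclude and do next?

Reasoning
Your conclusion rests on the rise from 3% to 35%, so I would ask what else changes between days 7 and 30 that could put YFP in CC1-positive cells.

One possibility is continued labeling of existing oligodendrocytes. Recombination without tamoxifen would accumulate with time, but your vehicle mice are essentially blank. Tamoxifen can linger after dosing, yet it acts only where CreER is present, and Pdgfrα is known to switch off as these cells differentiate. Substantial misexpression in mature cells should already have shown at day 7, after peak exposure. Slow YFP accumulation is also a poor explanation, since 90% of progenitors were visible by then.

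The percentage could instead rise because labeled progenitors disappeared. To turn 3% into 35% by loss alone, however, you would have to lose about 94% of the CC1-negative labeled cells. Progenitor density is unchanged, so the small unlabeled minority would have had to replace almost the entire population within weeks, which is far-fetched in healthy mice. Division that replenishes differentiating cells fits naturally. Labeling 90% also leaves little room for having traced an unusual subset.

Could the cells be misidentified? CC1 can stain some astrocytes, and Pdgfrα is also expressed by perivascular fibroblast-like cells. Neither plausibly supplies a third of the labeled cells in uninjured corpus callosum, where these progenitors are known to stay overwhelmingly within their lineage. Tamoxifen might influence the rate of differentiation, but both groups received the same course, and an altered rate would not change where the cells came from.

I would therefore conclude, with high confidence, that adult progenitors have produced new oligodendrocytes. The 35% describes their share of labeled cells, rather than the share of all oligodendrocytes that are new. Nothing here calls for another validation experiment, and I would move straight to young and old adults, using the same dosing, controls and two time points at each age.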